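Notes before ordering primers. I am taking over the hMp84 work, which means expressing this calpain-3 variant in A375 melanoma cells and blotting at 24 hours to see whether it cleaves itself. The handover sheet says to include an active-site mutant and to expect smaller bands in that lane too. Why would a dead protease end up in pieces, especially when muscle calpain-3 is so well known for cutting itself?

A dead protease is still a substrate. Changing the catalytic cysteine to serine abolishes its activity but leaves its cleavage sites available. In A375 cells, wild-type and C42S hMp84 give comparable amounts of full-length protein and similar fragments, even though the mutant largely lacks the toxicity.

Other proteases probably do most of the cutting, although none has been identified. Cleavage could also occur during non-denaturing extraction. Muscle calpain-3 does autolyze rapidly, and whether splicing or cell type explains the difference is unsettled.

I don't need to name the enzyme to read my blot. A fragment that persists in the mutant does not require hMp84's own active site, and a wild-type lane alone would hide that from me.

So I will make C42S in our hMp84 plasmid, sequence it, and transfect it in parallel with wild type and empty vector. I will collect attached and floating cells separately and keep both, since the wild type detaches cells. After checking loading, I will compare the 84 and 60 kDa regions on one gel and leave every shared fragment out of my case for self-cleavage.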